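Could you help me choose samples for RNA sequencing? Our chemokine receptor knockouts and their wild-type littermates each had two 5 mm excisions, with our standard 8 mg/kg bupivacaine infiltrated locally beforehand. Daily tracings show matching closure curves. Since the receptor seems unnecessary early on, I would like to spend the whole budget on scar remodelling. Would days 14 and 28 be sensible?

Please keep the early time points open, because those tracings cannot rule out an early role. Infiltrated bupivacaine may delay closure for several days and bring wild types down to the knockouts' pace. That can happen with identical dosing and no change in the day wounds finally seal. Reports are inconsistent, so find out whether it applies to your mice before buying libraries.

First, allocate each genotype randomly to saline or bupivacaine in the same sessions. Ask your veterinarian for another analgesic to give throughout all arms.

Next, express areas as fractions of day 0, called f, and calculate f(0)/2 + f(1) + f(2) + f(3) + f(4) + f(5)/2. Average the two wounds within each mouse.

Then subtract the genotype difference with bupivacaine from that with saline, and obtain a confidence interval. If the drug slows wild types and compresses the difference, sequence early wounds made without it. If the saline comparison excludes a meaningful delay, your late sampling is easier to defend. Meanwhile, describe the early role as unresolved and name the anaesthetic.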